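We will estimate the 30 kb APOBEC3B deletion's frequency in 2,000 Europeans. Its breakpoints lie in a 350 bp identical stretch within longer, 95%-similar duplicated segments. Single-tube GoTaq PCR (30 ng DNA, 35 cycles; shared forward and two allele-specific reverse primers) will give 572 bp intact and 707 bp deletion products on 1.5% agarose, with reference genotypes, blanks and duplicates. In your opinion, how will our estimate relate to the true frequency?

The deletion is expected at roughly 6–8% in Europeans, or about 240–320 of 4,000 chromosomes, mostly in heterozygotes. The sampling standard error is about 0.4 percentage points, so a bias would need to affect roughly 15 or more alleles to rival it.

One concern is that recombination between the duplicated segments could have produced other deletions that this assay misses. However, any crossover within the 350 bp identical stretch gives the same product. Only junctions beyond the primers' discriminating sites would escape, and these would need to make up over 5% of deletions to matter. The common deletion sits on a shared haplotype, consistent with one ancestral event, so independent versions are unlikely to be that frequent.

Competition for the shared primer could also hide the longer band in heterozygotes. Thirty nanograms supplies about 4,500 copies of each allele, excluding chance dropout. A typical 5 pmol of primer is about 3 × 10¹² molecules, so the reaction should plateau at roughly 30 cycles, largely fixing the band ratio. Even a 2% disadvantage per cycle gives less than a twofold imbalance, whereas losing a band would take about tenfold. Both products extend within a normal one-minute step, and their 135 bp difference resolves easily on 1.5% agarose.

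Finally, priming on the wrong duplicate, or template switching across the identical stretch, could create a false deletion band. Segments that are 95% similar offer about one difference per 20 bases for allele-specific priming, and chimeras generally form late and remain minor. Either artefact, if substantial, would appear in the intact reference samples.

With the reference genotypes reading correctly, the estimate should closely match the true frequency in the sampled population, with no appreciable bias and a 95% sampling margin of roughly ±0.8 percentage points.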